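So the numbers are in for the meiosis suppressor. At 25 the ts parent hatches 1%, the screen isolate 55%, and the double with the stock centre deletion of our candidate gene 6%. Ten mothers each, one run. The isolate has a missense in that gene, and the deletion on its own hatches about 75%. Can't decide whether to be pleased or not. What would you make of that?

I'd be mildly encouraged, but you haven't confirmed the gene. If losing it suppressed as well as the isolate does, you'd expect roughly 40% hatching after allowing for the deletion's own lethality. With no suppression you'd expect under 1%, so 6% is at best a weak effect at 25.

The missense may do something a null can't, such as altering one activity while sparing another, need help from other variants in the isolate, or be a passenger. The 6% could also come from the deletion strain's background or one or two unusual mothers. Look at the counts per mother, outcross the deletion, and repeat twice with all four strains on the same shelf, shifted at the same age. Include 24.5 and 24, since a partial suppressor can look almost inactive until milder conditions bring embryos close to surviving. Count total eggs and males too, since fewer males among survivors would support better chromosome segregation.

The deciding experiment is to CRISPR the missense into the clean ts parent and revert it in the isolate, and I'd start that now. Hatching near 55% in the knock-in gives you your suppressor. You can then compare missense over deletion with missense over wild type, keeping the ts homozygous, to see how it acts. Weaker rescue, or rescue only below 25, suggests a partial suppressor with helpers in the isolate. If the knock-in matches the parent at all three temperatures and the revertant remains fully suppressed, backcross the isolate and map by sequencing pooled suppressed lines.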